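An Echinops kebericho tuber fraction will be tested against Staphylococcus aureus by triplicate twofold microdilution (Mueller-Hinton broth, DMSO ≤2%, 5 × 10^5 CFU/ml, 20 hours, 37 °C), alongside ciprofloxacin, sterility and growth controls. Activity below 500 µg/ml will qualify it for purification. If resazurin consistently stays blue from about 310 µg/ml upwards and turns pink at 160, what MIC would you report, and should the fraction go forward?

I picture the staphylococci arriving in warm Mueller-Hinton broth and meeting the fraction straight away. They also meet up to 2% DMSO, which S. aureus generally tolerates. Stopping growth would take several times that concentration, so the solvent is an unlikely explanation for the blue wells.

Where the fraction is too dilute, the cells leave lag phase and divide roughly every half hour. Twenty hours gives them ample time to rise from 5 × 10^5 CFU/ml to a dense culture that readily turns resazurin pink. Where growth is blocked, they remain too few or too inactive to change the dye during a normal reading period.

Could they have grown but be too metabolically quiet to register? That would require a population hundreds of times larger than the inoculum to reduce almost no dye. Overnight S. aureus still reduces resazurin well, and the pink wells at 160 µg/ml show that the readout works with the fraction present. Cells in the blue wells may still be alive, but an MIC only requires that they haven't grown.

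I also wonder whether plant constituents could react with the dye. Direct reduction would turn wells pink, most strongly at the highest concentrations, and so hide activity. Here those wells stay blue, with a consistent transition in the expected direction, so I see no sign of meaningful interference.

With the ciprofloxacin, growth and sterility controls behaving as expected, I would report an MIC of about 310 µg/ml, the lowest tested concentration that prevented the colour change. The underlying threshold lies above 160 and at or below about 310 µg/ml. That meets the criterion of activity below 500 µg/ml, so I would take the fraction forward for purification.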